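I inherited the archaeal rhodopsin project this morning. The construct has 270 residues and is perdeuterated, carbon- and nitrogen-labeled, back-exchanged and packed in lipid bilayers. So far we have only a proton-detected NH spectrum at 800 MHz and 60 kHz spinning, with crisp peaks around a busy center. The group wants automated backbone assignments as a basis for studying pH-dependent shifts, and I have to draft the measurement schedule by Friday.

The busy center matters most, because with 270 residues even crisp amide peaks will coincide. The six standard 3Ds group CA, CO and CB shifts only through those peaks, so the groups become ambiguous and fit several neighbors. I could end up with just a quarter assigned. I will therefore schedule the six plus one whole additional pair, which might bring me to about half.

I will start with (H)CANH, then use brief test acquisitions to judge how sensitive the longer experiments are and how much time they need.

Given enough signal, I want 4D (H)COCANH and (H)(CO)CACONH, perhaps nonuniformly sampled. The first ties each amide to its own CO and CA, and the second ties it to those of the preceding residue. I would then be matching two carbons that I know belong together. My alternative is 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which supply N(i−1) and N(i+1) and avoid carbon matching.

After defining the experiments in the FLYA library, I will set tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei. I will do ten runs with a population of 50 and 15,000 iterations, keeping shifts on which at least eight runs agree. A residue will count only within a stretch of two or more, each having at least two assigned backbone atoms.

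Next I will repeat the calculation on subsets of the peak lists. Once coverage flattens, as I expect after one pair, I will extend manually. Every automated stretch needs inspection, ideally in the 4Ds, since agreement among runs does not prove correctness.

My expectations rest on thin evidence and may not carry over to a helical protein, which the subset runs will reveal. I have no grounds to drop a standard spectrum or call either pair more efficient. Amides that are too mobile or never exchanged will stay invisible regardless.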